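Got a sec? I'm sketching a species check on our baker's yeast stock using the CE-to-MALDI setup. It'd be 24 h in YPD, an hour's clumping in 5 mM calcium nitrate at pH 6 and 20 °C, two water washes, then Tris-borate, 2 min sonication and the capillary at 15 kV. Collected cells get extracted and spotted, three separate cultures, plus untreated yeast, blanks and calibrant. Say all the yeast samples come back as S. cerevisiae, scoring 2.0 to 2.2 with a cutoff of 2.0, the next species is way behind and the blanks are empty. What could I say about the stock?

I'll start with what the MALDI actually sees, which is the masses of abundant extracted proteins, many of them ribosomal, matched against a library. Could the preparation fake or hide that pattern? Calcium clumping mainly changes the cell surface, while leftover salts, borate or sonication losses could weaken the spectrum. Those effects might lower a score, but they would hardly build a convincing fingerprint of the wrong species. The untreated yeast giving the same answer shows that the handling hasn't changed the call, and empty blanks argue against carryover.

What else could give that signal? YPD contains yeast extract, but that is largely degraded material, and the cells are washed and separated before extraction. A close Saccharomyces relative or hybrid is more credible, especially if the library covers those poorly. Still, baker's yeast is ordinarily S. cerevisiae and the runner-up is far behind, so I have little reason to favour that explanation. If the stock were an unrelated yeast, I'd expect another name or no reliable match, including in the untreated samples. I wouldn't expect repeated scores of 2.0 to 2.2.

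Could something be hiding underneath? A minor contaminant could be swamped in the spectrum or outgrown during the 24 hours in YPD. That limits any claim about purity, but it doesn't undermine identification of the main organism.

So I'd say the species check passes. The predominant organism grown from your stock is identified as S. cerevisiae by MALDI, meeting the species cutoff in all three cultures, with agreement between treated and untreated cells. I'd record the scores and library version, and note that the result doesn't establish the strain or exclude low-level contamination.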